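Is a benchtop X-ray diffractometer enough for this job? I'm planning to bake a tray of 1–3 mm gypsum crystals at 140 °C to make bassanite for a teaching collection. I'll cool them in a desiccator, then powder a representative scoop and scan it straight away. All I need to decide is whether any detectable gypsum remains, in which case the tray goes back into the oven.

Yes, it is. Coarse crystals can mislead you about whether lattice orientation survives dehydration, which is when grinding before heating and low-dose electron diffraction are worth the effort. You only need to identify phases, and an ordinary powder scan does that well.

Include whole crystals in your scoop so that their cores are sampled, grind gently and keep everything dry. Look for gypsum's strong reflection near 11.6° 2θ with copper radiation, confirming it against the other reference peaks. If gypsum shows up, heat the tray longer. Otherwise, bottle the batch tightly.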